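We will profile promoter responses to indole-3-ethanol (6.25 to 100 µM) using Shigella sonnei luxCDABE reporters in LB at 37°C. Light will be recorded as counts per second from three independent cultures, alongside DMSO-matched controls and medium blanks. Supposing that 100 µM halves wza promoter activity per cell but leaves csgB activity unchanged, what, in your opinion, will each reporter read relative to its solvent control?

The luxCDABE operon supplies both luciferase and its aldehyde substrate, so cells glow without added reagent. In aerated, metabolically active cultures, counts per second approximately reflect promoter activity per cell multiplied by cell number.

Slower growth could therefore masquerade as repression, but the compound would have to cost the cultures a substantial share of their cells. The top dose is only about 16 µg/mL, and simple aromatic alcohols of this kind generally need millimolar concentrations to inhibit enteric bacteria, roughly ten times this dose or more. An appreciable growth deficit in LB is unlikely, and any DMSO effect is shared with the controls. A general loss of cells would also dim both reporters, so csgB provides a comparison within the experiment.

At 100 µM, with blanks subtracted and readings taken at matched times after the signal has adjusted, the wza reporter should give about 50% of its solvent control and the csgB reporter about 100%. That pattern would indicate selective reduction of wza promoter activity.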